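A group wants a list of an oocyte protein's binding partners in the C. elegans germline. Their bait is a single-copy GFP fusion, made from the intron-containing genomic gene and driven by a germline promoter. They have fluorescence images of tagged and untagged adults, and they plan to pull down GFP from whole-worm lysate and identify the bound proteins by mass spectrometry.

Labelling every partner as germline could misassign intestinal proteins. Lysis pools tissues, so recovered bait equals germline bait plus bait from elsewhere. The promoter cannot guarantee that the second term is zero, because native introns may drive gut expression, possibly through GATA-factor sites.

Gut brightness equals autofluorescence plus bait signal. Therefore, subtract the mean of age-matched, identically imaged untagged guts. A remainder that exceeds control variation, is specific to the GFP channel and recurs across insertions probably represents bait. If so, rebuild from cDNA with synthetic introns and verify confinement before the pull-down.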